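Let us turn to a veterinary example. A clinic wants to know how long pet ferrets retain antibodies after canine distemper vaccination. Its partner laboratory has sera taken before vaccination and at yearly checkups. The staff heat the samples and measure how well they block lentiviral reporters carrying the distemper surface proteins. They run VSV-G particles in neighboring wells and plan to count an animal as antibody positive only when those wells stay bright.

Notice whose serum this is. Ferret serum can block VSV-G nonspecifically, and neither heating nor receptor-destroying enzyme reliably prevents it. Changing the target to distemper does nothing to remove that risk, because the interaction involves the control. A well-vaccinated pet could fail this rule.

So what would you do? Start with particles bearing RdPro, an envelope derived from the feline retrovirus RD114. Compare them with VSV-G using several early and late bleeds, keeping the cells, backbone and treatment of the real assay. Include every dilution, particularly the strongest.

For each virus, subtract background from both the serum and no-serum readings, divide the first by the second, and multiply by one hundred. You want a level line near one hundred, judged against the variation among no-serum wells. Only then define a positive result.

If VSV-G alone sags, and prevaccination serum spares the distemper reporter, retain the titer. If both controls sag, investigate cell toxicity or general inhibition.

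We have little evidence on how common this is, which is why RdPro must pass the same test.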